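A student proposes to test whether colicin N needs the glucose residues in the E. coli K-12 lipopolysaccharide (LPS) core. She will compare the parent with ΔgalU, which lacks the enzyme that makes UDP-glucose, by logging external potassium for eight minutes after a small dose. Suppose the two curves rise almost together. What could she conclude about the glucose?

An efflux curve arises when colicin binds the cell, reaches the inner membrane and opens pores. A rising curve therefore shows that this route still works. To infer that glucose is unnecessary takes a second premise, that the cells have no glucose-bearing LPS, and a supply deletion does not establish it.

The direct genetic test removes the attaching enzyme. At 100 molecules per cell over seven minutes at 37°C, the glucose transferase mutant ΔwaaG gives no efflux, nor does the heptose transferase mutant ΔwaaF, while ΔgalU responds almost normally. Possibly ΔgalU retains enough complete core, or possibly ΔwaaG loses something extra, such as core phosphates or OmpF. Her two curves thus cannot show that glucose is dispensable.

She should run the parent, ΔgalU and ΔwaaG together, with and without colicin, under her own conditions. If only ΔwaaG stays flat, an LPS gel comes next. Parent-like full-core bands in ΔgalU would support leakiness, though missing bands would not exclude it. For a negative control she should take ΔwaaF, also resistant by growth, after confirming that it matches untreated cells.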